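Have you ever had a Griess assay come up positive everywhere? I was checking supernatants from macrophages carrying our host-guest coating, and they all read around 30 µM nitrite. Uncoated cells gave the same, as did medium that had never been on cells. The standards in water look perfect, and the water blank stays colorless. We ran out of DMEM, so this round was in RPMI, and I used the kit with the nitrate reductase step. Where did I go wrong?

The RPMI is almost certainly responsible. RPMI 1640 contains calcium nitrate, giving about 0.85 mM nitrate, and your reductase step converts that to nitrite. Your 30 µM probably reflects limited conversion or assay saturation, so subtracting the medium blank won't rescue the data.

- Rerun leftover supernatant without the reductase, with nitrite standards made in your complete medium. Nitrite alone is usually enough to follow mouse macrophage activation.
- Test fresh RPMI with and without reductase to confirm. If both are positive, check the medium and supplements separately for nitrite contamination.
- If you need nitrate plus nitrite, repeat in DMEM, ideally without phenol red, and keep a medium blank because serum contributes nitrate.

Next time, include cells given 100 ng/mL LPS for 24 hours, so you can trust a negative result from the coating.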